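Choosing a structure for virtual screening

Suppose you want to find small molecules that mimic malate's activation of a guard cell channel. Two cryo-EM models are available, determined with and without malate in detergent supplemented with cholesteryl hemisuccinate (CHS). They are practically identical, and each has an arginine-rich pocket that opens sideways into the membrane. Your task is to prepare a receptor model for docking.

Docking into either model risks targeting a blocked state. CHS can occupy malate's pocket with its succinate and apparently hold lipids in the pore, making both structures agree. First obtain protein purified entirely without CHS, and image it with and without malate. Classify on pore and lipid density without symmetry. If an unplugged, malate-bound class emerges, test its contacts by mutagenesis and patch clamp before docking into it. This artifact has been inferred for only one channel, so let the new comparison decide whether your original models need replacing.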